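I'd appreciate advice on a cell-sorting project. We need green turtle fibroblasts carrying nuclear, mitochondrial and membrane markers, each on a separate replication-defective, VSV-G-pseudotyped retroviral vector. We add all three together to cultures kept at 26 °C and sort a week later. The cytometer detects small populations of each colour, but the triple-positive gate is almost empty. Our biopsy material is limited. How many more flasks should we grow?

Before expanding, move the infection to 37 °C for one night. These mammalian vectors work inefficiently at your culture temperature, and your design pays that penalty three times.

If each vector independently reaches a fraction p of cells, the triple-positive fraction is p³. For illustration, p = 0.1 gives one cell in a thousand, whereas p = 0.3 gives 27. Doubling your flasks merely doubles the yield.

Support for warming is narrow, so pilot it with EGFP at 26, 30 and 37 °C. Use replicate wells with identical vector batch, dose and duration, plus vector-free wells with and without polybrene at each temperature. Pick whichever yields the most living fluorescent cells that divide again.

Assuming that is 37 °C, add your three vectors at about 40% confluence with 4–8 µg/mL polybrene, working at biosafety level 2. After 12–20 warm hours, replace the medium and resume culture at 26 °C. Sort at five to seven days, budgeting for only a few percent triple positives, and compare their morphology and karyotype with the parental cells.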